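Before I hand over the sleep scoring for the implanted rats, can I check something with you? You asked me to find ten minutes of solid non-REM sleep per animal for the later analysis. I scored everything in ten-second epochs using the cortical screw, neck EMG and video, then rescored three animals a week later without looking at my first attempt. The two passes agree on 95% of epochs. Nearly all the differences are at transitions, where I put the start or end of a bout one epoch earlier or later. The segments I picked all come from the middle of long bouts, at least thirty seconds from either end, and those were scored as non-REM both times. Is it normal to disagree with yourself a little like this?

Yes, that's completely normal, and 95% agreement with yourself is good. Transitions are exactly where you'd expect the differences. A rat drifts into sleep over several seconds, and a ten-second epoch often contains some of each state, so either label can be reasonable. Experienced scorers disagree on those epochs too.

It doesn't affect the segments you picked. Your boundaries moved by one epoch, you stayed at least three epochs away from them, and the selected stretches came out as non-REM both times in the animals you rescored. There's no need to rescore the others or settle the differing epochs.

Go ahead and hand it over. Send the scores and each segment's start and end times, with a line giving the 95% agreement across three animals and your thirty-second margin, since that will be useful for the methods.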